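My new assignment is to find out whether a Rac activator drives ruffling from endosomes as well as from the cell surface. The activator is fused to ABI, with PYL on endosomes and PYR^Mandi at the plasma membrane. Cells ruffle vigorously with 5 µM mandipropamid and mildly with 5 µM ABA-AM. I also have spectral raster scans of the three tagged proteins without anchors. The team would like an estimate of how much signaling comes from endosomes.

Before crediting endosomes with the mild ruffling, I have to know where ABA-AM puts the activator. The surface anchor is a modified ABA receptor, and at 5 µM it can still capture a little ABI, regardless of PYL being in the same cell. A small surface pool might explain the whole response. The mandipropamid condition worries me less, because that compound has no detectable action on PYL.

I will start with all four drug and receptor combinations at the high dose, then collect a falling ABA-AM series. Raster spectral image correlation spectroscopy on the cytosolic constructs will give me binding, provided I discard cells whose brightest channel exceeds the dimmest by more than threefold.

For every pair, I will take max(Gij/Gi, Gij/Gj), where the numerator is the cross-correlation amplitude and the denominators are the autocorrelation amplitudes. Small values matter most here. If a diffusion fit returns reasonable parameters, I will keep the value, and if the curve is too noisy to converge meaningfully, I will record zero. Subtracting unlinked fluorophores and normalizing to tandem fusions, both from the same day, turns this into efficiency.

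I expect roughly 200 nM to bring unintended binding under 10%. That guidance is thinly supported outside its original COS-7 setting, and a signaling cascade could amplify even that much. I will therefore also treat cells lacking the PYL anchor. If they still ruffle, endosomal recruitment is not the explanation.

My chosen dose must also load endosomes adequately. ABA-AM may recruit only around half as well as mandipropamid, so I will compare ruffling at similar measured recruitment.

Last, I will score ABI colocalization with both anchors before and after dosing, then switch within single cells using 200 nM ABA-AM, 20 µM PANMe to release ABI, and 200 nM mandipropamid. Only ruffling that survives the lower dose and requires endosomal PYL goes into my estimate.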